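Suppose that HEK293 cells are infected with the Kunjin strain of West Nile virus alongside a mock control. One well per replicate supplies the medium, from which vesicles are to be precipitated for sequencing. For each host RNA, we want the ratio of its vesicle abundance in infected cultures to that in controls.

A direct ratio would credit vesicles with everything in the pellet. For a given RNA, let E be vesicle cargo, F precipitated unprotected material, and V any virion-associated amount. We actually measure (E₁ + F₁ + V)/(E₀ + F₀), where 1 denotes infection and 0 denotes mock.

Deleting viral reads leaves V, since its sequence is the host's. RNase removes F but cannot enter virions. Moderate heat preferentially opens virions, yet leaves some RNA behind. Together, they remove both terms, giving s₁E₁/(s₀E₀), where s is the surviving fraction of cargo. Cancelling s requires treating both groups alike.

The procedure follows. Clarify at 5,000 × g for an hour at 4°C, add 1 U/mL RNase A without detergent, and then hold at 56°C for an hour. Remove denatured protein at 3,000 × g for 15 minutes at 4°C, precipitate the supernatant, and lyse in strong denaturant.

Cargo survival is known only qualitatively, so compare treated and untreated mock by RT-qPCR. Verify virion clearance by viral RT-PCR and plaque assay.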